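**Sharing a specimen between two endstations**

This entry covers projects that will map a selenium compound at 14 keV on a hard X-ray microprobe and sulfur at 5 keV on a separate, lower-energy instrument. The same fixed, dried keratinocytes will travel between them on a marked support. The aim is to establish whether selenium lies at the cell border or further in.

1. **Book the 14 keV station first.** Apparent shrinkage during 5 keV mapping occurs in fixed, dried HeLa cells, so allow for it in keratinocytes. Selenium mapped after a contraction could look falsely internal. This sequence is practical, but has not been shown to beat the opposite one.

2. **Try spare cells on both instruments.** Findings vary from lab to lab. Compare before-and-after photographs of scanned and unexposed cells to help distinguish beam effects from drying. If unexposed cells shrink too, let the sample equilibrate on the stage and repeat.

3. **Photograph each study cell on both stages, before and after scanning.** This safeguard is untested, but it may reveal a size change.

4. **Map sulfur last, just long enough for a clear edge.** The outline can still pull inward and make deeper selenium look peripheral. Whether a brief dwell prevents this is unsettled.

5. **Use the support marks only to correct position.** They cannot undo contraction. Score border localisation only in cells whose dimensions hold throughout.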